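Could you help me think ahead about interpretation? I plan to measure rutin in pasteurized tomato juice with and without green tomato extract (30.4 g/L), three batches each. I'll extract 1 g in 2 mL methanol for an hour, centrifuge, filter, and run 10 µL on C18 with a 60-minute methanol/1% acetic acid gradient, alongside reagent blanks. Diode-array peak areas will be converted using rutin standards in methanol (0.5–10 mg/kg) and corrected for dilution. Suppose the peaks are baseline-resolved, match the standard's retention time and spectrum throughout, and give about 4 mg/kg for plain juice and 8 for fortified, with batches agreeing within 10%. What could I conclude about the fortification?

Let's follow the rutin from juice to detector. We mix 1 g of mostly water with 2 mL of methanol, giving roughly two-thirds methanol, which dissolves rutin well. It also precipitates pectin and protein, so could the pellet or filter be taking some away? Nylon in particular can bind flavonoids, but this much methanol weakens that binding, and both samples are about 97% the same juice. To invent a doubling, we would need recovery from plain juice to be half that from fortified. Modest, similar losses are much more likely.

Next we ask whether anything changes the molecule. Pasteurization and methanol suppress the enzymes that could oxidize it or remove its sugars, and 1% acetic acid is too mild to hydrolyze it appreciably during a run. A methanol-rich injection can distort peaks, but 10 µL is small for a conventional column, and our peaks are resolved.

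Could the green extract add something that hides under rutin? It would have to supply half the fortified peak while matching both retention time and spectrum. Tomatine barely absorbs there, and chlorophylls and chlorogenic acid have different spectra. A closely related quercetin glycoside is conceivable, but rutin is a major tomato flavonol and much the likelier explanation. After roughly threefold dilution, we are injecting about 1.3 and 2.7 mg/L, both within calibration.

So we can conclude that fortification roughly doubled the extractable rutin, from about 4 to 8 mg/kg, well beyond the batch variation. That corresponds to roughly 0.13 mg of additional measured rutin per gram of extract added. A spike recovery would firm up the absolute concentrations, and we would need the extract's own rutin content to say what fraction survived processing, but the comparison stands as it is.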